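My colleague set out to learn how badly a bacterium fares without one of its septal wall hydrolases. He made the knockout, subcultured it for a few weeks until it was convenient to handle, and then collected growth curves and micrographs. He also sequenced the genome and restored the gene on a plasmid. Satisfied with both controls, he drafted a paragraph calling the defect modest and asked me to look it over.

The missing measurement is the phenotype before those weeks of subculture. Mutants lacking a separation amidase can recover substantially in roughly five transfers while their genomes appear unchanged. Sequencing searches for secondary mutations, and complementation links the remaining defect to the gene. Neither establishes that the original severity survived.

I would ask him to remake several independent knockouts and freeze them at isolation, including the smallest and stickiest. He should score growth, texture and morphology at once, starting on agar because very sick isolates may fail in broth. Next he should carry them and the parent through as many transfers as his working strain had, and at least five. Early and late stocks then need examining together after minimal regrowth, with particular attention to whether very long chains and clumps disappear.

This behavior is documented only qualitatively, in one species, so his strain may prove stable. If fresh isolates match their descendants, his measurements of those traits stand. Otherwise he should give both states with passage counts and base his conclusion on the earliest.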